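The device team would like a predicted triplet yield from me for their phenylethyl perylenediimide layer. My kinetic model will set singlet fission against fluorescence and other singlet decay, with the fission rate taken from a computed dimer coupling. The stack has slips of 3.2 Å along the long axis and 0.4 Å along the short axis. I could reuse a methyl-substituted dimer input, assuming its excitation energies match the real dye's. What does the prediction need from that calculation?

It needs an accurate coupling, and matching energies won't guarantee one. For this dye at these slips, methyl in place of phenylethyl lowers the computed coupling by about 40% with scarcely any shift in excitation energies. The rate goes as the coupling squared, so, other things being equal, I would feed in roughly a third of the full-chain rate and underpredict the yield. Ethyl comes within about a tenth of the full-chain coupling here, though I can't assume that for other stacks. I'll rebuild the input with ethyl on every imide nitrogen, oriented as in the crystal.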